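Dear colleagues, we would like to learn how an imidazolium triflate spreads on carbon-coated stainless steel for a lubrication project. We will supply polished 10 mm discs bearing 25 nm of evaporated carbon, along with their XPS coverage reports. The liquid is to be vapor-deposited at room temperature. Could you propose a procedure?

Thank you for the details. Your reports will describe a thin film before any liquid touches it, and loosely anchored things often move during the experiment itself. Even gentle flow pulls some membrane bulges off antibiotic-treated bacteria, which probably contributes to the longer lifetimes recorded for them.

If your film shifts, we would be measuring partly on steel, and you could select a lubricant for its behavior on the wrong material.

We know that ionic liquids can lift evaporated carbon that XPS had shown to be complete. A 20 nm film on indium tin oxide opens by around 200 monolayers, and by 100 under a short-chain triflate. Steel may differ, so we propose finding its limit. Please send discs for 25, 50, 100, 150 and 200 monolayers, with uncoated partners and an undosed pair. After deposition, we will look for exposed metal by SEM at 20,000–100,000×, and check suspect areas by AFM for steps near 25 nm. We will quote spreading on carbon only for doses that the film withstands.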